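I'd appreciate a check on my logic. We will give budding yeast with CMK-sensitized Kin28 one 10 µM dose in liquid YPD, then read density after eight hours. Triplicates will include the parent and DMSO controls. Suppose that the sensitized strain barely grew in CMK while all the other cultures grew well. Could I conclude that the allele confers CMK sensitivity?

One dose followed by a distant endpoint does invite trouble, because recovery can erase an early effect. CMK inhibition in liquid sometimes wanes within a cell cycle, probably as new kinase accumulates and free drug falls. Good strains then look insensitive, which is the reason for spotting on 10 µM CMK agar or blotting at 15 minutes. Labs' findings vary, so a negative result would need that check.

But you are supposing a large growth defect that is still evident at eight hours. Any recovery would have narrowed that gap, and could not have produced it. Strong arrest in liquid is also known for sensitized Kin28.

So yes, you could draw that conclusion. Run the experiment as planned, compare each strain with its own DMSO control, and report the selective loss of growth as CMK sensitivity.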